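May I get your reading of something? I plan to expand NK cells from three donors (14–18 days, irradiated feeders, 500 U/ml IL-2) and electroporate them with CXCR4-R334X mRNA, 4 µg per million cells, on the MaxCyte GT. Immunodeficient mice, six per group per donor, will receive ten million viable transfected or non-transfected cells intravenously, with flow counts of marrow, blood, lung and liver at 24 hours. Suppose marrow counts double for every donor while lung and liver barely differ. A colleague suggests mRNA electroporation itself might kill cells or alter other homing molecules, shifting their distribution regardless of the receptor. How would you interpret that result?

I first ask what mRNA electroporation relies on. In the cultured lines and activated T cells where it became routine, cells reseal, translate well and keep expressing for a day or more. IL-2-expanded NK cells share those properties and generally tolerate MaxCyte transfection with little change in phenotype. The mouse assay also needs murine CXCL12 to activate human CXCR4, which it does.

Could the pulse explain the result? The dose is matched for viable cells, and delayed death would lower marrow recovery. Altered adhesion could release cells from lung or liver, and a small shift from those large pools might matter. However, it would have to favour marrow twofold in all three donors while barely affecting either organ. That is unlikely for nonspecific stress, and is just what a desensitisation-resistant receptor for a marrow chemokine predicts.

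I would read this as CXCR4-R334X increasing marrow localisation at 24 hours. I would confirm surface expression and viability at injection, and an irrelevant-mRNA or plerixafor arm would make the attribution firmer, though I expect it to agree. Claiming that the mutant outperforms extra wild-type CXCR4 would need that direct comparison.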